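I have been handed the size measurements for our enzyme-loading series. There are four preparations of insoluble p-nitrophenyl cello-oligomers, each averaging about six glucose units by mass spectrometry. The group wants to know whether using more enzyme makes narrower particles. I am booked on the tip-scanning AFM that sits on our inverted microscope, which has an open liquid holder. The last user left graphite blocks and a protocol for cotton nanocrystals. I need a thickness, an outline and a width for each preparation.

My first thought is to reuse the graphite, since it holds native nanocrystals and might grip the aromatic label. But my question is about width, which is exactly what I could not trust there. On graphite this material looks soft and circular, and the tip follows it badly. On mica it forms rigid sheets. Both give heights of roughly 4 nm, so my usual thickness check would pass either way. A different scanner will not change that. All four preparations go on mica.

I need to start the day before my booking. I will disperse each in water at about 4 mg/mL, spread 60 µL over about 1 cm² of freshly cleaved, untreated mica, and leave it in room-temperature air for 16 hours. Next morning I will rinse with deionised water, blow off droplets gently with carbon dioxide, and paint a nail-polish border. Once that has set, I can mount the sample and add about 220 µL of 50 mM sodium acetate, pH 5.0.

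I want tapping mode with a probe of about 0.25 N/m and 5 nm radius, at low force so that I do not push sheets around. Overlapping piles are useless to me, so I will take several profiles across each isolated sheet. If one preparation is too crowded, I will reduce the loading for all four.

I expect 0.5 nm per glucose unit plus a little for the label, because the chains stand roughly upright. Readings of 8–10 nm would suggest double sheets or longer chains. Trace and retrace must agree, and outlines must survive a rescan. I will save phase as supporting evidence only, since adhesion affects it too.

The case for mica is mostly qualitative, and either surface might rearrange or select particles. Dilute or never-dried deposition is untested. My table will therefore say "mica-bound, dried and rehydrated".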